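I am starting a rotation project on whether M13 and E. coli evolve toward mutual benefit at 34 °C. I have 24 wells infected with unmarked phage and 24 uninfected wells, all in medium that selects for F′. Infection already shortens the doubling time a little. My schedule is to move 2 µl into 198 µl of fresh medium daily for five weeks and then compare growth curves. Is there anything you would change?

I would add a little uninfected ancestor at every transfer. Otherwise, most of your infected wells could end up without phage, even with the growth benefit and F′ selection. Established infections carry fewer phage genomes, which probably allows uninfected daughters to appear, whereas fresh hosts allow new infections.

Start an ancestral overnight from the freezer each day in the same medium, and dilute it 1:100. Add 2 µl of this and 2 µl of the evolving culture to 196 µl of medium. Newcomers then make up about 1% of the cells, provided the undiluted densities match, so adjust if they do not. Treat the controls identically. Larger additions would hamper host evolution, and nobody has established the minimum that works.

Doubling times cannot confirm success, since they can stay short after M13 disappears. Every fifth day and at the end, drop 2 µl of filtrate from all 48 wells onto 0.7% overlays containing the ancestor, and follow negatives with PCR for phage genes. Before claiming mutual benefit, also measure how the evolved phage affects ancestral cells.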